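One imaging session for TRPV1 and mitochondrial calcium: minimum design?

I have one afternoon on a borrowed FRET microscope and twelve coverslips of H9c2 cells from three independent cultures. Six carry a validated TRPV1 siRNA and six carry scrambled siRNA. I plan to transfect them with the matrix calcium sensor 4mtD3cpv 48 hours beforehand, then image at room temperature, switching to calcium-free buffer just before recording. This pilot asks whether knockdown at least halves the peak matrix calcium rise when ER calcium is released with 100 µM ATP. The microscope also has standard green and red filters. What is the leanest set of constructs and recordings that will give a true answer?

Both sets of coverslips undergo siRNA treatment, sensor transfection and cooling to room temperature, so none of those separates them. Time in calcium-free buffer could, because stores drain while a coverslip waits, but switching just before each recording already limits that. Alternating the groups within each culture spreads any afternoon drift evenly.

Knockdown might also alter ER loading or the cytosolic signal. That would matter for a claim that TRPV1 acts at the mitochondrion, but the pilot asks only whether the matrix peak halves. A red cytosolic reporter or an ER sensor would explain an effect without being needed to detect it, so the spare filters are no reason to add constructs.

The harder faults are those both groups inherit from the sensor. Poor targeting would mix in cytosolic calcium, although diffuse or nuclear fluorescence is visible in the sensor's own image during ordinary cell selection. Saturation gives no such warning. D3cpv is half saturated somewhat below one micromolar, and matrix peaks can reach several micromolar. A fall from six to three would then barely move the ratio, while the scrambled traces looked perfectly healthy. Whether ATP drives these cells that high is unknown, but even below the ceiling, half the ratio change is not half the calcium. Minimum and maximum ratios from the same cells allow conversion, and twelve runs of about fifteen minutes should just fit.

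Use 4mtD3cpv alone, recording one ATP response per coverslip, alternating two scrambled and two knockdown per culture. Because saturation is a risk, finish each recording with ionomycin in EGTA, then saturating calcium. Compare calibrated rises within each of the three cultures, treating peaks near the ceiling as lower bounds that cannot exclude halving. I am reasonably confident this will expose a large reduction, but not settle a borderline one.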